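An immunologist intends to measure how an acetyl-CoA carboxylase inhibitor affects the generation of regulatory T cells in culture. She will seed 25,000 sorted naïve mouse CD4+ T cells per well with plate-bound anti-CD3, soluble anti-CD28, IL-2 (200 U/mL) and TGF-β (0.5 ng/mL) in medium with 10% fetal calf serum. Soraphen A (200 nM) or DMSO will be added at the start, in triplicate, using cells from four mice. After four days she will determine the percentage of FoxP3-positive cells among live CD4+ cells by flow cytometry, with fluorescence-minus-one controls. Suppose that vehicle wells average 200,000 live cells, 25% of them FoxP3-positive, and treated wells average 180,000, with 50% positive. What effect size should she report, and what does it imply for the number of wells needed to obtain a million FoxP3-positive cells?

I want to convert the percentages into cell numbers first. Vehicle wells contain 25% of 200,000, or 50,000 FoxP3-positive cells. Treated wells contain 50% of 180,000, or 90,000. FoxP3-negative cells therefore fall from 150,000 to 90,000.

Could the drug simply be killing or slowing the negative cells? That is plausible in principle, since effector T cells depend heavily on fatty acid synthesis. But to reach 50% by that route alone, it would have to leave the 50,000 positive cells unchanged and cut the negatives to 50,000, giving only 100,000 cells in total. The observed total is 180,000. Removing 20,000 negative cells from a vehicle well would raise the frequency to only about 28%. Selective loss alone therefore cannot explain the result, because there are 40,000 additional positive cells per well. Endpoint counts do not separate increased conversion from better expansion or survival of converted cells, but either gives a real gain in yield.

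I also consider whether contaminating regulatory cells from the sort could account for the gain. At roughly 1% of the input, there would be 250 per well, and they would need more than seven doublings to supply 40,000 cells, while the culture as a whole undergoes about three net doublings. That is implausible as the main explanation.

She should report that soraphen A raises the FoxP3-positive frequency from 25% to 50%, an increase of 25 percentage points or twofold, and raises the absolute yield 1.8-fold, with 10% fewer live cells overall. The yield determines the scale of the culture. A million FoxP3-positive cells requires 20 vehicle wells or 11.1 treated wells, so she should plate 12 treated wells, before allowing for harvesting or purification losses.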